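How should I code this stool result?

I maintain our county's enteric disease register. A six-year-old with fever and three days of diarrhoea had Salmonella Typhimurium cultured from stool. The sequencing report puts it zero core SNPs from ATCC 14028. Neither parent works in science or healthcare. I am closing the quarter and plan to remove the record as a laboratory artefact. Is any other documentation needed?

Most people would first blame the control strain, but descendants of ATCC 14028 also circulate in food and animals, often with identical core genomes. Keep this child as a provisional case, source unresolved, unless independent evidence shows contamination. Ask each laboratory involved whether it uses that strain and handled it alongside the stool. Have the assembly checked for engineered markers, which indicate laboratory origin, and newly acquired plasmids or prophages, which favour time outside. Finding neither settles nothing. Take a food and animal history, and have a fresh stool tested independently.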